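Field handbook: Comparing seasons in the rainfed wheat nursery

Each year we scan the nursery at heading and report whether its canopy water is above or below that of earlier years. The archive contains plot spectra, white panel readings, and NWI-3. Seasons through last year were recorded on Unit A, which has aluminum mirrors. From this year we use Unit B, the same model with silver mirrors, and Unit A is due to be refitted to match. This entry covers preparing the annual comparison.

The customary approach is to append the new values to the archive and trust the white panel to make them comparable. However, changed optics can leave an offset at 970 nm that survives referencing and passes for a wetter or drier year. An error of 2% in R970/R880 moves NWI-3, defined as (R970 − R880)/(R970 + R880), by roughly 0.01. Such offsets are sparsely documented, so determine ours directly.

1. Log the mirrors, grating, and processing for every season. This shows which year contrasts are also hardware contrasts.
2. Before Unit A is refitted, scan the same plots with A and B simultaneously. This step matters most, because the refit destroys the configuration behind the archive. Match height, field of view, panel, and smoothing so that only the instruments differ.
3. Include well-watered and droughted canopies spanning the archived values, because the offset may vary with canopy water.
4. Calculate d = NWI-3(A) − NWI-3(B) per plot, and chart it against each pair's mean. The chart shows whether one constant will suffice.
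5. Where d is flat, add its average to all B values to put them on the archive's scale. Where it trends, obtain a slope and intercept by Deming regression, since ordinary regression treats one unit as free of error.
6. Verify the conversion on reserved plots, preferably from a different day, because a fit always flatters its own data. The remaining differences should scatter around zero.
7. Combine calibration uncertainty with sampling uncertainty, and report a seasonal change only when it is larger. Scanning more nursery plots does not shrink the error in the conversion.
8. If the overlap was missed, state that season and instrument cannot be separated. Comparisons among lines within a session remain valid, but claims about which year was more stressed need independent evidence, such as leaf water potential records supported by grain carbon isotope discrimination.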